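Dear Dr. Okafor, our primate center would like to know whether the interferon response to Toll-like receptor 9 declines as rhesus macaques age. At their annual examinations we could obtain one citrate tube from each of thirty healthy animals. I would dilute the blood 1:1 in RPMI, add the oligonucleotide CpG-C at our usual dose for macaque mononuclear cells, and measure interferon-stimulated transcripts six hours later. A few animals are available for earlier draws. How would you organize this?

An oligonucleotide can induce different genes in whole blood and in cells isolated from it. In healthy adult human blood in acid-citrate-dextrose, six hours of CpG-C induces mainly inflammatory genes, without the interferon signature it gives in mononuclear cells. Even the human results vary by laboratory, and macaques could go either way. If they behave likewise, you would spend the year's samples comparing baselines.

Use the earlier draws from two or three animals to test three doses in blood and matched mononuclear cells, alongside medium and the receptor 7/8 agonist R848. At six hours, measure IFIT1 and MX1 for interferon and, separately, IL1B for inflammation, using macaque-compatible primers. Call twofold over medium a response, and exclude endotoxin before interpreting IL1B.

If R848 induces no interferon genes in blood, sort out the assay first. If CpG-C induces them in blood, use a successful dose for all thirty animals. If it fails in both preparations, check reagent, dose and delivery. If only isolated cells respond, make those your first choice for the aging study.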